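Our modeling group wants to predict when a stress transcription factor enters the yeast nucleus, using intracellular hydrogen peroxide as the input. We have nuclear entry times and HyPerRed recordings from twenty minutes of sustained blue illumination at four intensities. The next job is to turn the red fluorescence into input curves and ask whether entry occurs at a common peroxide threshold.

At intensity I, baseline-normalized fluorescence is f(t,I) = S(t,I) × B(t,I), where S is peroxide-driven brightening and B is the unbleached fraction. S cannot exceed about two, while B keeps shrinking. Their product can therefore hold for roughly two minutes (a tentative figure to check locally), then fall, faster at higher I, despite rising peroxide.

For identically imaged, peroxide-insensitive C199S, S = 1, so its steeper decline measures B, assuming equal bleaching. Hence S = f_sensor/mean(f_C199S) at each time and intensity. Record that control and fit your relative threshold to S, because raw inputs could reverse the relationship.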